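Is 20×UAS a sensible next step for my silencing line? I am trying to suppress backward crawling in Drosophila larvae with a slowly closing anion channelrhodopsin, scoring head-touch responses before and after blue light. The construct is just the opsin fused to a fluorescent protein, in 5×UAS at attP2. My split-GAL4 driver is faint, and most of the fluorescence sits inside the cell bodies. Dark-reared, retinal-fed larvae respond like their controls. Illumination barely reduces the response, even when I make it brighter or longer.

Yes, go ahead with 20×UAS.

A strong vector becomes a particular concern when an opsin carries added membrane-trafficking and ER-export signals. These deliver protein to the surface so efficiently that less expression is needed, and more can disturb behaviour before the light comes on. Your construct is only the opsin and its fluorescent tag. It has no such signals, the protein appears to stay mostly inside the cell, and your unlit larvae are normal. Nothing here indicates an excess, so the ordinary remedy of making more protein applies.

1. Move the same coding sequence into a 20×UAS vector. Leave the protein unchanged so that you can attribute any improvement to the vector.
2. Insert it at attP2 again, which keeps the landing site out of the comparison.
3. Cross the old and new lines to your driver in parallel. Rear the offspring in darkness on food containing all-trans-retinal, alongside both parental controls and siblings without retinal.
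4. Image a few spare larvae at identical settings to confirm that expression has risen in the intended cells.
5. Score head-touch responses without activating light, blind to genotype, as you would for any new stock.
6. Illuminate fresh larvae and find the lowest dose that gives the full effect. Slowly closing channels accumulate in the open state, so a long, dim exposure is often enough. Give the controls the same light.
7. Test separate groups at several delays covering the interval you need.
8. If your variant can be closed with light, reset another group immediately after activation and check that backward crawling returns.

Keep the line if it starts out like the controls, responds clearly less throughout your interval, and recovers afterwards. Expect some backward crawling to remain. If inhibition is still slight, record from the cells to check that they are being silenced before concluding that they are dispensable.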